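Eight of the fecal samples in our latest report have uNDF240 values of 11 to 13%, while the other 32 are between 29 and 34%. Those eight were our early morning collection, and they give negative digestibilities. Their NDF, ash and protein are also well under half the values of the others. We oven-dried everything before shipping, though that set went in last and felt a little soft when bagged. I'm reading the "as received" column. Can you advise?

Those eight almost certainly weren't fully dry. Water dilutes uNDF240, NDF, ash and protein together, and your figures suggest that they arrived at roughly 35 to 40% dry matter.

1. Check their reported dry matter, then switch to the dry matter column for all 40 samples and the feed. To convert by hand, divide by the dry matter fraction, so 12% at 36% dry matter becomes 33%.
2. Compare the ratio of uNDF240 to NDF between the sets, since moisture cancels out. Similar ratios support simple dilution. If the eight remain far off on a dry basis, ask us to repeat the dry matter and check the sample IDs.
3. Ask us whether they showed mold or smelled off, and check how long they were in transit. Damp feces can keep fermenting, which consumes digestible fiber and inflates calculated digestibility. If they spoiled, send frozen backups or resample. Dropping the early morning collection could bias your daily mean.

If they arrived sound and the corrected values line up, you can use them without reanalysis.

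Next time, dry thin layers at 55°C in a forced-air oven to constant weight, usually 48 to 72 hours, and break open the thickest piece before bagging, because a dry crust can hide a wet center. Anything unfinished by shipping day can be sent frozen.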